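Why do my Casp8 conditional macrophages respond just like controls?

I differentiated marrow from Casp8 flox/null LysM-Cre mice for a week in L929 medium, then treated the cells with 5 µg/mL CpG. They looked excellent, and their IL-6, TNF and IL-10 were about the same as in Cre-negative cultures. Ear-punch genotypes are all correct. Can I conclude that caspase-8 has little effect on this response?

Not yet, because an ear punch only tells you what the mouse inherited. Test the macrophages themselves by excision PCR and a caspase-8 immunoblot. You may have grown cells that never deleted the gene.

Your cross makes a cell deficient after one recombination event. That sounds efficient, but it may strike during the early stage when myeloid precursors cannot survive without caspase-8. Cells that Cre missed would then form a handsome, normally responding monolayer.

If the protein is still there, change two things together. Switch to flox/flox LysM-Cre mice, where full loss may come later, and feed their marrow 100 ng/mL recombinant M-CSF instead of L929 medium. Repeat the CpG challenge on day 7 beside Cre-negative flox/flox littermate cells, including an LDH assay because deficient cultures die more readily.

This can work with necroptosis left intact. Save a Ripk3-deficient background as a fallback, since it could flatten your cytokine differences again.

Not every lab gets the same outcome, and the timing account is only a proposal, so recheck deletion and cell recovery after switching.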